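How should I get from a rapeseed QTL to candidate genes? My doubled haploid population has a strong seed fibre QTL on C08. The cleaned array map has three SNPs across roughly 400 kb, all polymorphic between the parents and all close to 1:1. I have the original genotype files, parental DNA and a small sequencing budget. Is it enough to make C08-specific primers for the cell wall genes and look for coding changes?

Hold the primer order until you know that each parent carries that piece of C08. Rapeseed sometimes replaces a C segment with a second copy of the matching A segment. Your three SNPs could still behave perfectly, apparently by picking up A as the alternative allele. How often this happens is unknown, but checking is cheap.

1. Open the original files and arrange every marker by position. Loss appears as adjacent no-calls in one parent and a consistent half of the offspring, exactly what cleaning removes. Score any such block as present or absent and compare fibre between the groups.

2. Sanger sequence a product amplified from both subgenomes, covering bases that tell them apart. Two peaks at each diagnostic base mean both are there. Seeing only A suggests C is gone.

3. If loss looks likely, obtain about tenfold long-read coverage, exclude secondary alignments, and divide regional depth by the chromosome mean. C and A values near zero and two indicate replacement, while zero and one indicate simple deletion.

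If both copies are intact, use your original plan. Otherwise, every lost, duplicated or interrupted gene is a candidate needing functional testing.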